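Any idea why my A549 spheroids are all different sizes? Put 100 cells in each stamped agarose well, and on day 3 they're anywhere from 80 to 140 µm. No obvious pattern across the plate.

My best bet is that the wells aren't getting the same number of cells. Going from 80 to 140 µm is about a fivefold difference in volume, whereas random sampling at 100 cells gives a standard deviation of only about 10% in number, or 3% in diameter. With no pattern across the plate, clumps in the suspension are the likeliest reason.

Harvest at 70 to 80% confluence, trypsinize until the cells separate fully, and pass them through a 40 µm strainer. Check that at least 90% are single cells, since small clusters still get through. Remix just before each addition, and let the plate sit level for 15 to 20 minutes before moving it. If you seed over an array, a spin at 100 g for two minutes helps, provided the gel is well supported.

The next possibility is uneven compaction. A549 often form loose aggregates at first, so equal cell numbers can look quite different on day 3. If the large ones are lumpy and the small ones smooth, wait until day 5. If they stay loose, try about 2% Matrigel, added in cold medium after the cells settle.

The stamp could also be leaving uneven wells, with shallow ones losing cells during feeding and torn ones splitting them into several aggregates. Pulling it out can also roughen the walls enough to strand cells for days, even though they don't adhere to agarose. That alone is unlikely to explain a fivefold spread. Use 2% agarose, let it set fully, chill it for 10 to 15 minutes, and lift the stamp straight up. Add medium slowly against the wall.

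To tell these apart, photograph the same 20 to 30 wells empty, an hour after seeding, and on day 3, focusing from rim to bottom. Uneven totals after seeding point to loading, similar numbers with different textures point to compaction, and misshapen wells or cells lingering on the walls point to the stamp. If some spread remains, seed extra and select a window such as 100 to 120 µm, or use round-bottom ultra-low-attachment plates at 500 cells per well if larger spheroids will do.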